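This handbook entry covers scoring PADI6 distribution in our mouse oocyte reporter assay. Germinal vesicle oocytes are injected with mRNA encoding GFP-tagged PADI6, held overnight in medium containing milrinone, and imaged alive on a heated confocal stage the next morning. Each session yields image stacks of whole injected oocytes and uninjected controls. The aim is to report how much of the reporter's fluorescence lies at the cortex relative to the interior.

1. Keep the overnight hold, which allows expression. False PADI6 rings arise when paraformaldehyde-fixed whole oocytes wait or stain overnight. These cells are alive, so that cause is absent.
2. Choose unsaturated equatorial planes, because clipping distorts intensities.
3. Subtract the signal of uninjected controls to remove background.
4. Divide mean cortical by mean interior fluorescence, excluding the nucleus, and report this as the reporter's distribution.
5. If you ever add fixed samples, compare prompt one-hour staining with next-day staining, because reports of that artifact are inconsistent across labs.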